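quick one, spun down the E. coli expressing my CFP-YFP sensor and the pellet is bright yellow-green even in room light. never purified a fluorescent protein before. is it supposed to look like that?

Yes, that's just what you want. YFP dominates the visible colour, so a bright yellow-green pellet means plenty of folded, mature fluorescent protein. You can follow the purification by eye:

1. Lyse cold with protease inhibitors, since the linker region is easily clipped. Keep buffers near pH 8, as YFP dims in acid.
2. Spin the lysate and check that the supernatant is yellow. A strongly coloured pellet often just needs more lysis.
3. Collect the coloured column fractions and run a gel, because fragments glow too. If there's much near 27 kDa, clean up by size exclusion.
4. Snap-freeze small aliquots and store them dark at −80 °C.

For a quick FRET check, excite a diluted sample at 433 nm and look for peaks near 475 and 527 nm.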